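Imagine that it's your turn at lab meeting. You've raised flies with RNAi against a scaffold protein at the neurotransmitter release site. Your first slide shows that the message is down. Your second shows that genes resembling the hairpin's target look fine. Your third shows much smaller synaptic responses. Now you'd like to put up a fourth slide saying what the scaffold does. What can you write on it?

Very little, until you show me the proteins it works with. You aimed at one gene, but the neuron has had days to respond. Aim at Rbp, and you can lose about half the unc-13 message as well, plus some cac and Rim. At the synapse, Unc-13A can be almost as scarce as if you'd aimed at that. And Unc-13 primes vesicles! Its loss alone might give you slide three, while slides one and two look perfect.

So list the partners that could mimic your phenotype, and measure them as seriously as the target. Use sorted neurons and genetically matched controls. Take control Ct minus knockdown Ct, raise your amplification factor to that power, and normalize to the geometric mean of the same result for stable references. Then look at the confidence interval. Does it allow a substantial drop? If so, you can't say "preserved."

When a partner falls, stain for it at active zones and write "combined perturbation" on slide four. We don't know how widespread this is or how much of the phenotype it explains. Try an independent hairpin, and put the partner back.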